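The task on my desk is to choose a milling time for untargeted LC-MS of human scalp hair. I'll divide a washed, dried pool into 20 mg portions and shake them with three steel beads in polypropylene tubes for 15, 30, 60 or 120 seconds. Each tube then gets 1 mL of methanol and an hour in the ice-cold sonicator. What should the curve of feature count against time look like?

My first thought is a rise and a plateau, as the powder becomes fine enough. But the treatment I'm varying acts on the vessel as well as its contents, and both then get extracted. Whenever a wall is worn and afterwards wetted, part of the apparent yield can come from the wall.

The beads will scratch the polypropylene, and methanol will take up contaminants from it. Longer milling probably means more of them, so the raw count may keep climbing after the hair has nothing more to give. I could mistake that for better extraction. Blank filtering would remove false features but leave any suppression in place, so the filtered curve might flatten early or even fall. I can't predict its exact shape, and I couldn't trust its optimum.

To get a curve about hair, I need to part the powder from the scratched tube before it meets solvent. At each time point I'll pour it dry into a clean, tared tube, with no beads, scraping or rinsing, weigh it, and then add methanol. Intensities get divided by that weight, since recovery may vary with fineness. I'll discard features below three times a matching milled, mock-transferred blank, and choose the shortest time at which the count from transferred powder levels off.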